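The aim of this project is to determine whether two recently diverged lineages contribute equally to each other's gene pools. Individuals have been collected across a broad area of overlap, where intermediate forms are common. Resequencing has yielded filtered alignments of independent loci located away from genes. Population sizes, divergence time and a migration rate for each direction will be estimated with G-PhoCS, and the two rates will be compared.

The full analysis will be repeated from at least three random seeds before any asymmetry is interpreted. For every repeat, effective migrants per generation will be computed as Nm = Mθ/4, with M the mutation-scaled migration rate and θ the mutation-scaled size of the receiving lineage.

An Nm greater than about 1 in either direction will flag the whole pair. At that level the lineages may behave almost as a single population, which probably explains why repeats can settle on different magnitudes and opposing directions. One precise-looking posterior therefore cannot demonstrate unequal contributions.

The generality of this cutoff is uncertain. Any directional claim will consequently also require simulations matched to our demography and sampling, covering unidirectional and equal migration at Nm from 0.01 to 10. Replicate fits under our settings must identify true donors without creating false ones.

Flagged pairs failing either check will be described as exchanging genes at a high rate, with direction unresolved, and FST will serve as a cross-check. Each repeat will be published separately. No correction factor will be applied, as none is established.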